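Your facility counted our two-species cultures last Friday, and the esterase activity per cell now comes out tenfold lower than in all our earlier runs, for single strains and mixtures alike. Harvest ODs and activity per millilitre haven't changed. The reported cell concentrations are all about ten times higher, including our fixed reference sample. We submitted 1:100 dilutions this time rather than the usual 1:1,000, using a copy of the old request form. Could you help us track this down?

The most likely explanation is that the copied form still said 1:1,000, so we multiplied the counts from your 1:100 samples by 1,000. That would make every concentration ten times too high and activity per cell ten times too low. The shift in your fixed reference, with unchanged ODs and activity per millilitre, points strongly to a calculation error, assuming the reference was also diluted 1:100.

Please check the dilution on the form you submitted and send us the sample IDs, so we can compare it with the factor in Friday's analysis. If the form says 1:100, the old factor may have carried over in our template. The reference makes a quick check, as its raw events per microlitre should be about ten times higher than usual, and multiplying by 100 should restore its usual concentration.

If that is confirmed, divide Friday's concentrations by ten and recalculate the activities, and we can issue a corrected report. You should only need a recount if the denser samples exceeded the instrument's counting range, since coincident cells can lower counts and distort species proportions.

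If the factor was already correct, we would next check the volume or bead calibration and rerun the reference at both dilutions, so please keep any remaining fixed samples refrigerated. For future submissions, use a blank form and write the dilution on each tube.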